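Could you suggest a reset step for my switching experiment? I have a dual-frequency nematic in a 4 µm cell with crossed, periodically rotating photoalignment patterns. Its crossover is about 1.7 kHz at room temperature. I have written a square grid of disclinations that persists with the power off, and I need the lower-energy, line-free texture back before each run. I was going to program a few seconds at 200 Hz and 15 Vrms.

Your grid persists unpowered, so an energy barrier protects it. Driving at 200 Hz stands the bulk director upright, but the grid can partly return afterward, even with more voltage.

First sweep from 5 kHz to 1 kHz at 8 Vrms over tens of seconds. Strong director fluctuations near crossover break up the lines. Hold at 1 kHz until the cell is mostly vertical and line-free, then switch off. The best sweep speed is unknown, so inspect the relaxed cell without polarizers over several cycles, and slow down if grid patches reappear.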